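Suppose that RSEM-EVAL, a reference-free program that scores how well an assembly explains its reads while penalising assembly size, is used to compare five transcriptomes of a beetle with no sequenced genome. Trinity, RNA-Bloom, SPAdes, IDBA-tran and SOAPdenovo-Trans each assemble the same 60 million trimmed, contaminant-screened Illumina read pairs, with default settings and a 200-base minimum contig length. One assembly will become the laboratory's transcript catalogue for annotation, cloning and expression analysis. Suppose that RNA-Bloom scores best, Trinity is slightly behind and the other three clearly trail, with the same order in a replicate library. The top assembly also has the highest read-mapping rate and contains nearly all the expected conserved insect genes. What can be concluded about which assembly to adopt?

The ranking is unlikely to be chance, since a replicate library gives the same order. Unequal inputs cannot explain it either, because all five programs received the same screened reads and length cutoff. RNA-Bloom's assembly really does explain these reads best under this model. A catalogue, however, also needs each transcript represented correctly and without needless copies, so I want to know how firmly the size penalty enforces that.

Each added base costs about the natural logarithm of four, or 1.4 score units, so an extra 2,000-base contig costs roughly 2,800. An unexplained read pair is treated as noise at a similar cost per base, around 280 units if it totals 200 bases. Rescuing only a dozen or so pairs can therefore pay for an entire contig. Among 60 million pairs, a near-duplicate carrying an allelic difference, a retained intron or an artefactual junction could easily do that. Exact copies lose points, but near-copies can gain them. RNA-Bloom and Trinity both tend to retain many variants, so their lead could partly reflect redundancy, though results are mixed on how far the score actually tolerates it.

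Do the other measures rule that out? Adding contigs generally raises the mapping rate, and a conserved gene counts as present whether it appears once or ten times. Even a chimeric contig can attract reads and contain a recognisable gene. All three measures could thus favour the same inflated assembly, and a replicate would repeat the bias. For this laboratory, that risks exaggerated gene counts, reads split among near-identical entries and cloning primers designed against transcripts that do not exist.

I conclude that RNA-Bloom gives a very complete assembly with the best read fit, but has not been shown to give the best catalogue. I am confident of that gap, though its assembly may yet win. Before adopting one, I would compare all five for duplication among conserved single-copy genes, allowing for real isoforms, and for chimeras against related beetle proteins, then take the cleanest of those that remain nearly complete.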